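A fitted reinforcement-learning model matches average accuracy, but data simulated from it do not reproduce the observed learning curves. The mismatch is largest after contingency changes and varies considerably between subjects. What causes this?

Most likely the model's updating rule is too simple. A single fixed learning rate can match average accuracy, which is dominated by stable periods, while missing the transitions. Subjects who switch faster than the model may be inferring a change of state or raising their learning rate after surprises. Try updating the unchosen option too, then a hidden-state or adaptive-rate model.

If subjects switch more slowly, suspect perseveration or weak learning from losses. Add a choice-stickiness term first, since omitted stickiness can masquerade as unequal learning rates for wins and losses, or as extra exploration. Use a running average of past choices with a fitted decay rate, because habit can persist well after values have reversed, and one-trial stickiness misses that.

The other common cause is pooled or poorly constrained parameters. Fit hierarchically, and simulate each subject from their own posterior, because group means won't reproduce a mixture of fast and slow switchers.

To tell these apart, plot each subject's choices aligned to the change, over a band of a few hundred simulations. Abrupt switches, or faster ones with experience, suggest inference. Long runs on the old option suggest stickiness. Good individual fits with a poor group-parameter simulation point to pooling. Make sure the simulations use the real task rules, especially any performance-triggered reversals.

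Check parameter and model recovery before interpreting the winner. If no single model works, allow different strategies across subjects, or report trials to switch and win-stay/lose-shift rates directly.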